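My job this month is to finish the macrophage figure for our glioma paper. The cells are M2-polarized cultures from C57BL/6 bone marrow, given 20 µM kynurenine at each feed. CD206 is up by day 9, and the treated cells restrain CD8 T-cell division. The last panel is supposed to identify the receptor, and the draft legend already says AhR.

That legend is premature. Nine days makes me suspect quinolinate, produced by the macrophages themselves and thought to signal through NMDA receptors, Foxo1 and PPARγ. Receptor drugs alone cannot establish which metabolite is responsible.

I'll give wild-type and kynureninase-knockout cells vehicle, kynurenine or quinolinate, both at 20 µM, and stain on days 6 and 9. I'll also confirm by mass spectrometry that the knockout lowers quinolinate. If knockouts ignore kynurenine yet respond to quinolinate, conversion is required, and my receptor experiments should follow the product.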